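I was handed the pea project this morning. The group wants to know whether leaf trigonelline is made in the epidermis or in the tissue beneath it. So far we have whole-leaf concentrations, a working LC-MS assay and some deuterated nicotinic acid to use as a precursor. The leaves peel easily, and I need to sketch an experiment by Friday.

Soaking peels in label is tempting, but lupin epidermis treated that way can lose almost all its alkaloids within hours and seem inactive. Pea may differ, so I'll compare native trigonelline before and after soaking. For the real experiment, I'll let whole leaves drink label through their petioles, then peel and freeze at intervals across a day. I'm looking for the layer that leads early in both labeled trigonelline and fraction labeled. It might just receive more precursor, so I'll measure that too. It might also import quickly, so I'll want mass spectrometry images of early sections.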